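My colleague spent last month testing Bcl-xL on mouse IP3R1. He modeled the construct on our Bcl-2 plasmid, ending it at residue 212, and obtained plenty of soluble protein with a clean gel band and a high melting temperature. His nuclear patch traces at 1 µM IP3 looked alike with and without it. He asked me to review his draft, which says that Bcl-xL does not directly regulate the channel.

Unchanged traces like these arise either when a protein has no effect or when the preparation lacks a part needed for that effect. His construct omits the membrane anchor. Purified Bcl-2 inhibits without one, but Bcl-xL apparently does not, so the borrowed design is unsafe. The melting temperature offers no reassurance, since tailless Bcl-xL can be more stable while far less active on membranes.

I recommend making all 233 residues and verifying the tail by intact mass or isoelectric focusing. E. coli can trim it without visibly shifting the band. Next, he should test 8–500 nM protein on dye-filled liposomes with 100 nM Bax and 20 nM Bim, expecting leakage to fall by about half in the low tens of nanomolar.

He can then repeat the patches at 0.1, 0.3 and 1 µM, alongside vehicle, his original protein and purified anchorless Bcl-2. Support for the anchor requirement is still slender, so this comparison matters. If only shortened Bcl-xL fails, his draft should say that inhibition requires the anchor in his assay.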